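What else can a reagent do besides its assigned job? Hydrochloric acid, used to strip a protecting group from a very electron-rich brominated ring, can also remove the bromine or replace it with chlorine. The acid probably reverses the original bromination. The resulting impurities come from the treatment itself.

In DNA footprinting, chemicals cut a strand at guanine and adenine to make a ladder of bands. The artificial base aminoallyl-dU is cut too, for unknown reasons, and its bands can be misread as natural landmarks. In both cases, an unusual molecule has a susceptibility that the standard recipe overlooks.

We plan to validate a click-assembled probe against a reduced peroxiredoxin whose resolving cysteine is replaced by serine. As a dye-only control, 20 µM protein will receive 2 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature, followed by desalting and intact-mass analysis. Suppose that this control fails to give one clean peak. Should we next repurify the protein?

This control also exposes an unusual molecule to a supposedly selective reagent. Such encounters convert starting material into relatives that look like contaminants. The highly reactive cysteine corresponds to the vulnerable ring or base, and the azide to the chemical treatment. The parent peak will shrink, and a sound preparation may be condemned.

Repurification cannot remove products made afterwards. A millimolar azidocoumarin can modify this thiol within the hour, with neither copper nor alkyne present. Nitrogen leaves, giving a sulfenamide at 258.28 − 28.01 = +230.27 Da. A sulfur-loss species can accompany it at −32.06 Da, although its origin is unresolved.

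Search for both, extending the deconvolution window below the parent mass. Then run vehicle-only and thiol-blocked samples, which should lack both peaks if the azide and free thiol are responsible. Finally, repeat the dye-only control with the corresponding aminocoumarin.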